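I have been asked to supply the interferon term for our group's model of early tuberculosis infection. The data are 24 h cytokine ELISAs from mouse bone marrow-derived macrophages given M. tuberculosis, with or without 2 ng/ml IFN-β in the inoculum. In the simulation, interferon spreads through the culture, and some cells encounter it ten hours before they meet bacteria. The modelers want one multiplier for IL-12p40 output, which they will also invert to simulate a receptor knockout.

Those ten hours matter, because my data cover only simultaneous addition. That schedule cuts p40 by roughly two thirds and lowers TNF-α, but an 8–12 h lead raises both. IL-10 rises either way, so a rule linking more IL-10 to less p40 would give the early-exposed cells the wrong sign.

I need a multiplier that depends on lead time. I will request additions 12, 8, 4, 2 and 0 h before a common infection, with identical washing and one harvest. For each lead, I will divide treated p40 by p40 in matched, untreated infected wells. Evidence for the reversal is thin, so I want independent repeats, each showing suppression at 0 h, before fixing where the curve crosses one.

Inverting the multiplier will not give the knockout. Without added IFN-γ, receptor-deficient cells make less p40, TNF-α and IL-10, so they need their own measurements. I will label the output p40, since it does not establish bioactive IL-12p70, and flag that added interferon may not mimic what cells secrete.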